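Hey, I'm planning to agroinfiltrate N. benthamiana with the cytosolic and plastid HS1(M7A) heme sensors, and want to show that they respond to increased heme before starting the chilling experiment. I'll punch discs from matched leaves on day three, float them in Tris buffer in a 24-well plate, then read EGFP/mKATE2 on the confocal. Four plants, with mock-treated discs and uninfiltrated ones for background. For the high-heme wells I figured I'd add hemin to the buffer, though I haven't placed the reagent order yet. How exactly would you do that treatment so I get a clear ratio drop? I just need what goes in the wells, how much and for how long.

For the ratio to drop, extra heme has to reach the sensor inside intact cells, so I'm first wondering what a disc does to hemin. The cuticle excludes it, and hemin tends to aggregate and stick to walls and membranes, so much of it would probably stay at the wounded rim. Infiltration would bypass the cuticle, but the plasma membrane and plastid envelope remain, and the cells can degrade what enters. A flat ratio could then just mean failed delivery.

The leaf can make heme internally, though. The precursor 5-aminolevulinic acid (ALA) is readily taken up and bypasses the rate-limiting step, feeding heme synthesis in the plastid, from which the cytosol is supplied. That suits both constructs, though labs have had mixed results on whether ALA raises labile heme in leaves where a hemin bath doesn't.

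But the discs will also turn much of that ALA into protochlorophyllide and other porphyrins as the hours pass. These are phototoxic and fluoresce red, so they could leak into the mKATE2 channel and mimic a ratio drop, especially in plastids. That argues for a moderate dose, darkness and a treated background. Expression differences worry me little, since you have a ratio and matched leaves. The sensor could already be largely occupied at rest, which would limit the drop but wouldn't favor hemin.

So I'd order ALA hydrochloride. Put 1 mL of fresh 1 mM ALA in 20 mM Tris in each well, with the pH adjusted to about 7.2 after adding it, and use buffer alone for mocks. Float the discs abaxial side down for about 16 hours at room temperature. Keep all wells dark until imaging, and give some uninfiltrated discs the same ALA treatment for background subtraction. I'm fairly confident this is more likely to work than hemin, though the dose and time are starting estimates and the cytosolic drop may be smaller.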